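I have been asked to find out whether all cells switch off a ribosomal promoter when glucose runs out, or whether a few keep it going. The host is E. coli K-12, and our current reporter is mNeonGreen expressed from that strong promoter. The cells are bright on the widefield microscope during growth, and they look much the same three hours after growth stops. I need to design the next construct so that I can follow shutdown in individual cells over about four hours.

I will add the usual ssrA degradation tag with the ASV ending, so that old reporter clears once synthesis stops. I would hesitate in Streptococcus pyogenes, where ASV leaves single-copy mNeonGreen almost invisible by widefield microscopy and the milder LDD ending is the better choice. My host, however, is E. coli, where ASV is an established compromise between brightness and turnover, and LDD is essentially stable. ASV it is, then. I will do the routine checks, comparing growing cells with a promoterless control and measuring decay after blocking translation, and then start imaging.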